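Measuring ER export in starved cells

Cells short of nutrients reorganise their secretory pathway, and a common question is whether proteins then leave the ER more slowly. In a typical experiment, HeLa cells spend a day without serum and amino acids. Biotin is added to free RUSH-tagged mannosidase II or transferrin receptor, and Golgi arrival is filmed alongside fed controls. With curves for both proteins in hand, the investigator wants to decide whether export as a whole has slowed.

The decision rests on assays that start in different ways. Both RUSH proteins depend on biotin entering the cell and detaching them from streptavidin, so their agreement may reflect an effect of starvation on release.

Add a cargo retained by mutant FKBP aggregation and freed with 50 µM synthetic ligand (SLF). Add also an untriggered cargo, such as ERGIC-53 SNAP-tagged at its own locus. Examine every assay in fed cultures and after 2 and 24 hours of starvation, without refeeding during release.

For triggered cargoes, measure intensity G within a Golgi marker each minute and fit

(G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt),

adding a lag if the residuals demand it. For ERGIC-53, image every few seconds, align new peripheral puncta at their appearance and use the initial slopes as a proxy for export. Report each assay's starved-to-fed ratio and confidence interval separately.

Brief starvation may roughly halve the rates. By 24 hours, the FKBP and endogenous cargoes can be back to normal while RUSH remains slow. The reason is unsettled, and recovery needs checking in each cell type. Conclude that export is generally slowed only at times when all three assays show it.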